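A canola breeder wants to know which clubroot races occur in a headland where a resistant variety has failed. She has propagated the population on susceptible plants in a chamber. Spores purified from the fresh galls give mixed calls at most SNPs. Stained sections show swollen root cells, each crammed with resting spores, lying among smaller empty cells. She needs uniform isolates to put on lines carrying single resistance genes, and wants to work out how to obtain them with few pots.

The spores are already packaged in separate host cells. Grinding pools these packages, so diversity across a gall says little about diversity within one.

Suppose a cell holds N spores and one genotype makes up a fraction f. Calls are mixed when the minor allele reaches 5%. If f exceeds 0.95, no minority allele should reach that threshold, whatever N is. Large N does, however, provide many chances to infect. Thus one cell can combine near purity with reliable establishment, while single spores mostly fail. Dominance within cells is inferred from one laboratory's work, and seedling infection may narrow diversity further, so measure the outcome.

Release cells with cellulase and pectolyase. Wash each intact, undivided cell free of outside spores, break it with beads, and inoculate its own pot of susceptible seedlings. After five weeks, sequence purified spores alongside the parent's at about 40× or more. With depth at least 10 in both, calculate:

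Heterogeneity = mixed SNPs / all called SNPs.

Keep isolates at about 1% or less. Race-test several per gall, since different cells can carry different races.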